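A phase-locking score is meant to tell whether a neuron follows a rhythmic stimulus. I read that under cerebellar stimulation, thalamic cells often fire at two opposite points in each cycle. Averaging cancels those peaks, so a tightly driven cell scores as indifferent. Any summary of unlike parts could bury a response this way.

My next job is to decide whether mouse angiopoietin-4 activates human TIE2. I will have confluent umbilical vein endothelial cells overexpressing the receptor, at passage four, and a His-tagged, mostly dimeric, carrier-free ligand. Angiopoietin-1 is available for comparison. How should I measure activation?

My receptors are unlike parts too, and if few respond, their average will hardly move. Position in the cell replaces position in the cycle: this ligand can activate TIE2 just at cell-cell junctions. A blot probably dilutes that pool with idle receptor, and I could wrongly declare a species barrier. Since nothing here needs to cancel, I have to separate places rather than realign peaks.

Before calling it inactive, I'll measure at junctions. I'll stimulate for one hour, titrating from a few hundred ng/mL alongside vehicle and angiopoietin-1, then stain total TIE2 and phospho-Tyr992. I'll outline contacts with the phospho channel hidden and divide phospho by total after background subtraction. A ratio reproducibly above vehicle across three experiments will count as activity, even with a flat blot.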